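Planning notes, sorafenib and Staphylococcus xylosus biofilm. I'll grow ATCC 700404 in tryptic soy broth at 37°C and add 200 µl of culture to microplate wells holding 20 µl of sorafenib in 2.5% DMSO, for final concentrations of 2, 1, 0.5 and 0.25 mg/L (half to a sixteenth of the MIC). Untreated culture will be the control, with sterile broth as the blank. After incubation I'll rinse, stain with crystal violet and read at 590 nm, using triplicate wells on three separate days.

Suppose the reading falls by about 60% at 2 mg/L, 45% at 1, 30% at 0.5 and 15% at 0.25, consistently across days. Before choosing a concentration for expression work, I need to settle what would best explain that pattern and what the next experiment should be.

Treated wells differ from the untreated control in solvent and volume as well as sorafenib. Adding 20 µl of 2.5% DMSO to 200 µl gives about 0.23% DMSO and dilutes the culture by about 9%. Neither cancels against untreated culture, but that much DMSO is well below the percent levels that usually affect staphylococcal growth appreciably, and the dilution is small.

More decisively, both are the same at every dose as the plan is written, so they cannot generate a gradient from 15% to 60%. Even if the whole 15% fall at the lowest dose came from the vehicle, the other doses would still give reductions of about 53%, 35% and 18% relative to it. The missing vehicle control therefore leaves the smallest effect uncertain without threatening the trend.

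The other question is what the lost stain represents. Crystal violet measures retained cells and matrix, so slower growth can lower it as well as weaker attachment. Being below the MIC does not guarantee normal growth, and some slowing at half the MIC is plausible. It is a less likely explanation at an eighth or a sixteenth, since growth inhibition usually falls off steeply with dilution. To explain the whole series, the final yield would need to be substantially reduced across an eightfold concentration range.

The best reading is a real, concentration-dependent inhibition of biofilm formation by sorafenib, possibly with some contribution from growth at 2 mg/L. The next experiment should be growth curves and endpoint viable counts at all four concentrations, under the same conditions, alongside crystal violet staining and a control given 20 µl of 2.5% DMSO. Expression work should then use the highest concentration that leaves growth unchanged, probably 1 mg/L, or 2 mg/L if its curve matches the vehicle, with cultures harvested at the same growth phase.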